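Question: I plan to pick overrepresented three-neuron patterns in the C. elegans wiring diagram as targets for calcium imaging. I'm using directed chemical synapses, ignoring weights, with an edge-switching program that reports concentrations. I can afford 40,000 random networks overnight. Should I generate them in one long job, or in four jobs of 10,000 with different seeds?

Best answer: Ask what your repeats have in common. When they all descend from one start, their scatter can omit much of the real uncertainty. Repeated simulations of one protein, for instance, can make a ranking of physical models look secure, although differences between proteins may outweigh it.

Your long job resembles that lone protein. Each network is a modification of the previous one, and the chain can dwell among similar wirings. That tends to narrow the null distribution and exaggerate significance, so you could spend months imaging an unremarkable pattern.

Take the four jobs. Runs of 10,000 can disagree enormously, and a motif needs to hold across them. Overlay their histograms and compare verdicts, raising the switches before and between samples if they conflict. Decide beforehand, too, whether you want numerous patterns or patterns forming a large share of connected triplets. Your program tests the share, which can disagree with the count or even reverse its verdict, so save raw counts and calculate both.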